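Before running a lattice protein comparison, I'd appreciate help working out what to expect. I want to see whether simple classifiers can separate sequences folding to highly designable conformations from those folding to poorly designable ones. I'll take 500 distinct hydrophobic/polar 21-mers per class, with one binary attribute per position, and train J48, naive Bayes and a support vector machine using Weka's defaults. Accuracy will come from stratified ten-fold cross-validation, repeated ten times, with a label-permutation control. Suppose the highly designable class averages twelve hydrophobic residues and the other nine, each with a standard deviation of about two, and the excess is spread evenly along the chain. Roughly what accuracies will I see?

Your classifiers will respond to any difference between the strings, and the one you have specified is hydrophobic count. The means are three residues apart with a standard deviation of two, so the best cut falls at 10.5. Each mean lies 0.75 standard deviations from that cut, which puts about 77% of sequences on the correct side under a normal approximation.

Each position is only weakly informative, being hydrophobic about 57% of the time in one class and 43% in the other. Naive Bayes adds these small contributions with nearly equal weights, effectively counting hydrophobic residues. Weka's default linear support vector machine can learn the same sum. J48 has more trouble because it tests one position at a time, and 900 training sequences support only a limited number of successive splits before the branches become sparse.

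Could the defaults distort the comparison? They would need to prevent the models from finding that simple boundary, which is unlikely with balanced classes, 21 binary inputs and this much data. Tuning would probably move the linear models by only a point or two. The tree's disadvantage comes mainly from its structure.

Bear in mind that you would get this separation even if residue order carried no information about designability. Label permutation removes the composition difference too, so beating it shows separability without demonstrating a sequence pattern. Correlations between positions or shared sequence families could add signal, but your figures don't imply any particular gain.

I would expect roughly 75–77% from naive Bayes and the support vector machine, roughly 65–70% from J48, and about 50% with permuted labels. Allow around three points either way for your particular sample. Include the rule that eleven or more hydrophobic residues means highly designable as a benchmark, since it should match your best classifier.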